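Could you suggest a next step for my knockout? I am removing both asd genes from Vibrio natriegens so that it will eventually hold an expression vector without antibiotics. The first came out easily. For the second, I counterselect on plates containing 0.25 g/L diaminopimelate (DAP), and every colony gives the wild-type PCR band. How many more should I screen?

Plates like these arise when true mutants die, leaving only cells that kept the gene. V. natriegens apparently cannot substitute external DAP for its own, perhaps through poor uptake, so further screening is unlikely to help.

First introduce a compatible plasmid expressing asd1 constitutively, without the deletion's homology arms. Keep it selected, repeat the knockout on ordinary salt-supplemented medium, and genotype with primers outside the arms. Because the evidence is limited, also edit an empty-vector strain on DAP. Success only with complementation points to failed rescue.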